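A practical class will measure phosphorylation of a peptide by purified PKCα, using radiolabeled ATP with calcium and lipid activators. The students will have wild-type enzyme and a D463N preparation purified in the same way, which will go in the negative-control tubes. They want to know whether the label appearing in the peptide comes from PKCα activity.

Substitutions that abolish a kinase's activity equally can differ in what else they disturb.

**1. When does that affect an experiment's design?**

It matters when failed rescue in cells is taken to mean that a function requires catalysis. Overexpressed in glioma cells, PKCα D463H is regulated like wild type, whereas D463N responds more slowly to activation. A mutant might thus fail because it has lost a non-catalytic function. Results vary from lab to lab, so anyone making that inference should check in their own system, comparing two inactive mutants with wild type at matched protein levels and favoring the normally regulated one.

**2. Does the class need a second mutant?**

It does not. The mutant is only a negative control in an activity assay on purified protein. Its job is to go through the same preparation as wild type while contributing no PKCα activity. Neither D463N nor D463H leaves detectable activity, so either does that job. The class is drawing no conclusion about partner binding or regulation in cells.

**3. How should the assay be run and read?**

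Set up replicate tubes containing wild type, an equal amount of D463N, or no enzyme. Keep the peptide, buffer, magnesium, calcium and lipids identical. Start the reactions with labeled ATP, and stop samples at several times while product is still accumulating linearly. Separate the peptide from free ATP, count its label, subtract the no-enzyme blank and calculate each rate from the slope.

The blank measures background from the assay itself, and the mutant reveals any activity carried along during purification. Go ahead with D463N alone, and attribute the wild-type rate above that control to PKCα catalysis.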